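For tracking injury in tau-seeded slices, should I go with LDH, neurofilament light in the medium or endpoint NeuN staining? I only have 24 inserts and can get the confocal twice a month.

Use neurofilament light (NfL) to track injury, then stain the same slices for NeuN at the end. NfL is neuron-specific and lets you follow every insert repeatedly without confocal time. It also reflects axonal damage, so NeuN tells you whether neurons were actually lost. LDH comes from all cell types and often misses slow degeneration, though it is a cheap choice for acute toxicity.

I would set it up this way:

- Allocate ten inserts to seeds, ten to monomer or tau-depleted control material, and four to assay setup and a positive control, such as 50 micromolar NMDA for four hours.
- Put three or four matched slices on each insert and spread each animal across groups. Slices sharing medium count as one sample, and animal belongs in the analysis.
- Wait about two weeks before seeding so that NfL from the cutting injury subsides, and collect a baseline just beforehand.
- Collect medium weekly for about six weeks, always with the same volume and interval since feeding, such as 1 mL after 72 hours. Spin it and freeze aliquots at minus 80 in low-binding tubes.
- Run a dilution series on an ELISA validated for your species before committing samples. Include unused medium and the seed preparation, because serum and brain extracts can contain NfL.
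- Compare NfL over time, adjusting for baseline. Release can fall once many neurons have gone, so examine the area under the curve too.

Fix all the experimental slices together and stain for NeuN, DAPI and a tau pathology marker such as AT8 or MC1. Image the same region and depth across your two confocal sessions, with both groups in each, and count blind.

Seeded slices can develop plenty of aggregates with little death, so flat NfL with good pathology and a working NMDA control may be a real result. If NfL is below detection, send aliquots to a Simoa service. If cost is the obstacle, assay only baseline, midpoint and final samples.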